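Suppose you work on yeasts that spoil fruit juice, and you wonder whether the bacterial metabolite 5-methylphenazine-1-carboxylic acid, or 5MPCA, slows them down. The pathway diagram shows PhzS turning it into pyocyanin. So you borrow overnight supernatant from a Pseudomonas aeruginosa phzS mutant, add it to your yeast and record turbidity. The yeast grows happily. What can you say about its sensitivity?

Make your filtrate from E. coli expressing phzA-G, phzM and a phzS frameshifted late, at nucleotide 998. Your yeast may never have met 5MPCA, because the Pseudomonas mutant can release next to none. Different labs get different outcomes, so check both sources by mass spectrometry. Grow the E. coli at 30 °C, maintaining plasmid selection for yield, and add 5 mM dithiothreitol just before use to raise activity. Match both additives in your controls. This recipe is established only against bacteria, so work out the dose, and whether reduction helps, for your yeast.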